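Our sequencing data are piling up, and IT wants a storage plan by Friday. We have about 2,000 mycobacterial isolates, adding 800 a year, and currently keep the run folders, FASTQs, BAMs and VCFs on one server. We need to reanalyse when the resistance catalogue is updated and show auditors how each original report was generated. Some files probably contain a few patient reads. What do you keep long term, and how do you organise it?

Keep the FASTQs permanently, with human reads removed, plus each issued report and the evidence behind it. At roughly 0.5 GB per isolate, that is 1 TB now and 400 GB a year, so requesting 10 TB per copy is comfortable. Ask for three copies, one off site and immutable, with checksums and an annual test restore.

For auditors, freeze the VCF, QC results, logs, parameters and sign-off with each report, and archive the pipeline container, reference and catalogue version. Delete BAMs after six months and run folders after three, keeping sample sheets, run XML files and InterOp metrics. Check your accreditation retention rules first. If auditors want to inspect original alignments, keep CRAMs.

Store read-only FASTQs by isolate and run, with a separate dated folder for every analysis. Link them in a small database, holding patient identifiers elsewhere. Keep an all-sites VCF too, so catalogue updates usually need only reannotation and you can distinguish wild type from missing coverage.

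Remove human reads on arrival with a tool such as Hostile, so future reports derive from exactly what you archive. For existing isolates, confirm on a subset that filtering leaves calls unchanged, and restrict access to any originals you must retain.

Before deleting anything, regenerate five old reports from the archive alone. That also makes excellent audit evidence.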